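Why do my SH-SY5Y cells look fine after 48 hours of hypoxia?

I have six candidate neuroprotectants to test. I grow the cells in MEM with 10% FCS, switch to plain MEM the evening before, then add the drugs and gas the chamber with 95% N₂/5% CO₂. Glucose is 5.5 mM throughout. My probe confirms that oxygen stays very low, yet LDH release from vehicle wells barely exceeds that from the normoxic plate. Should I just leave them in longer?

Put the serum back first. Starved neuroblastoma cells with glucose available can tolerate about three days of hypoxia, so waiting may gain you little. They probably make less protein and therefore get by on glycolytic ATP.

Drop the overnight switch. Equilibrate fresh complete medium, including the full 10% FCS, under your gas for about 15 hours. Add it with drug or vehicle just before closing the chamber. Don't count on 1% serum being enough.

Your background will rise because FCS contains LDH. Read the same medium without cells as a blank, lyse parallel wells of each condition with Triton for the maximum, and report 100 × (sample − blank)/(maximum − blank).

Before spending your compounds, run serum and no-serum wells under both atmospheres for 24, 48 and 72 hours, looking for definite but incomplete damage. That check matters because the effect is known from a single line and labs' results differ. Some non-neuronal tumour lines actually die more under hypoxia when serum is cut.

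Cycloheximide at 5 µg/mL should protect, so include it. If a candidate works, check whether it also slows translation.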